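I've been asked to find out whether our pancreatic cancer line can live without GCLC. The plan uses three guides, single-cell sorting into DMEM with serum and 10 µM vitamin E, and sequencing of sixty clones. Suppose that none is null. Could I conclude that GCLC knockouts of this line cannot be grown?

That conclusion would rest on one rescue, chosen from the missing product's most familiar function. When a product has other functions, an empty plate may only mean that I protected the wrong one.

Vitamin E prevents ferroptosis, but GCLC-null pancreatic cells can die largely through apoptosis, which it doesn't stop. I could therefore declare recoverable clones unobtainable. A second failure with glutathione ethyl ester would add little, since it may never refill the pool.

Results differ among labs, so I need a direct check. I'll sort half of the same edited cells into fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol. I won't drop the second ingredient, because glutathione by itself can carry cells for four days yet produce hardly any colonies. I'll genotype the small, late colonies too. If nulls appear, I'll withdraw the supplements for 96 hours and see whether 20 µM Q-VD-OPh or vitamin E keeps more of them alive.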